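Lowering β-lactamase translation from a medium-copy T7 expression plasmid makes ampicillin last longer in E. coli batch cultures and delays plasmid loss after induction. It is tempting to conclude that longer selection keeps the plasmid in. But in cultures making soluble GFP, the retention gain is essentially the same without ampicillin. Either way, expect about half the cells to lack the original plasmid after six hours of induction, while nearly all keep the one with the weakened marker. The gain does not depend on selection in the expression culture.

Its cause is unknown. Making less enzyme may lighten the cells' burden, narrowing the advantage of plasmid-free cells. Alternatively, better selection in the overnight starter may leave fewer rare plasmid-free cells to take over later. The loss itself depends on induction: uninduced cultures keep the original plasmid overnight, even without ampicillin.

Whenever a marker change improves retention, run an antibiotic-free control before explaining it.

1. Induce both constructs with and without antibiotic, and include uninduced cultures. Repeating only the antibiotic condition cannot show whether selection matters, and neither can measuring the drug's half-life.

2. Use a concentration that kills the plasmid-free host but lets carriers plate fully. In this system, ampicillin at 100 µg/mL works for the original marker and 20 µg/mL for the weakened one, in both broth and agar. Plates with 100 µg/mL kill cells carrying the weakened marker. Check your own construct, since even 20 µg/mL is too much on some backbones.

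3. Sample over time. Inducing at two hours, then sampling six hours later and again after overnight growth, is workable. Late samples alone can hide a difference, so sample earlier if plasmid-free cells have overrun both cultures.

4. Score retention as colonies on selective agar divided by colonies on plain agar. Compare the gain, new construct minus original, between cultures grown with and without antibiotic.

The antibiotic-independent gain holds for BL21(DE3) making superfolder GFP from pET15b in LB. Loss is only delayed, with most induced cells plasmid-free by the next day, and neither growth rate nor yield measurably improves. With other proteins, the overnight gain is sometimes small or undetectable. Whether selection contributes with other proteins, carbenicillin or other markers isn't established, so run the control there too.

If the gain shrinks or vanishes without antibiotic, selection contributes. If it stays similar, report it as independent of selection in that culture, treat drug stability as a separate finding, and offer reduced burden only as a possible explanation.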